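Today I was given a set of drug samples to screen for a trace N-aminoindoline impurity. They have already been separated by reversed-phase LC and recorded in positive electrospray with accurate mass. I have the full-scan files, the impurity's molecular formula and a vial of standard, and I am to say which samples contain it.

Easily oxidised amines can show up in electrospray mainly as [M+H−2H]⁺, which is 2.01565 Da below the expected ion. A tight [M+H]⁺ window could therefore leave me with false negatives, so I will pull out both masses. For indapamide impurity C, I would lead with 147.0917 and let 149.1073 support it. Since that preference comes from just one compound, any relative gets both tested equally against fresh standard. The corresponding aminoindole shares the lighter ion's formula when protonated, which means I must match retention time before naming any peak.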